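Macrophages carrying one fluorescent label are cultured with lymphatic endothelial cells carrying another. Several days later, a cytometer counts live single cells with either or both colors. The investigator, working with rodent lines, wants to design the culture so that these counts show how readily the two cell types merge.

Double-positive counts comprise hybrids, H, and background from engulfment or doublets, B. With N endothelial-labeled cells, the measured percentage is 100 × (H + B) / N. It reflects fusion only when H dominates B. Ordinary serum-rich medium pushes H toward zero, and collecting more events cannot improve that ratio.

Therefore, raise H: allow one night in serum for attachment, wash three times, and incubate for five days in serum-free, low-glucose DMEM containing 1% BSA. With RAW264.7 cells, expect over tenfold more signal. Because starvation can also raise B, confirm shared cytoplasm and multiple intact nuclei.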